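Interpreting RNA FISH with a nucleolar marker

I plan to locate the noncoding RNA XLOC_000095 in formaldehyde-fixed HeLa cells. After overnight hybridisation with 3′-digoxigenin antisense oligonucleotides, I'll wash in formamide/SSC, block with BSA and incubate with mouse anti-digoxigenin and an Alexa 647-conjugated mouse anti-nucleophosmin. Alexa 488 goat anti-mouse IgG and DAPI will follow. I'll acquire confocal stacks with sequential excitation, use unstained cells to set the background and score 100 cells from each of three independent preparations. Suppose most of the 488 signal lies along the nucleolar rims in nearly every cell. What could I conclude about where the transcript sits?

I'll trace what becomes green signal. The oligonucleotides bind the transcript, the washes remove most unbound probe, and mouse anti-digoxigenin binds what remains. Then the Alexa 488 goat anti-mouse arrives, and it has two destinations, because the anti-nucleophosmin is also mouse IgG. Carrying Alexa 647 doesn't hide that antibody from the secondary, and BSA won't block this specific binding.

How much goes the wrong way? Nucleophosmin is very abundant and often stains most strongly at the nucleolar rim, so it probably offers far more binding sites than the RNA does. I would expect green rims in nearly every cell even without probe. Sequential excitation can't help, since Alexa 488 is physically there, and unstained cells lack the antibodies that create the signal. Any true RNA signal, at the rim or elsewhere, gets counted together with it.

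I therefore couldn't conclude where XLOC_000095 sits. The rims most likely show nucleophosmin labelled in a second colour, although the RNA might be there too. I would repeat with sheep anti-digoxigenin and a cross-adsorbed anti-sheep secondary, or with directly labelled anti-digoxigenin and no secondary. A no-probe sample given all the antibodies should show green rims under the present protocol and lose them under the corrected one. I would then use scrambled probes and transcript knockdown to establish that any remaining signal is the RNA.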